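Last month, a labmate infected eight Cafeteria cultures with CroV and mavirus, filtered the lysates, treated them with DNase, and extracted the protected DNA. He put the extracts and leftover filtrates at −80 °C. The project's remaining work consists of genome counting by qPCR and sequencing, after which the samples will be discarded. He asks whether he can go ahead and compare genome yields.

These counts arise when primers amplify DNA that capsids shielded from DNase, whether or not the particles could infect anything. Freezing matters when mavirus must grow again, because free particles reportedly lose infectivity. That calls for banking cloned cells with the virophage integrated.

He needs only DNA, and he extracted it before freezing, so his approach is sound. He should thaw the extracts, run polymerase B qPCR with standards and no-template controls, and correct for dilution and extraction volumes. He can then compare genomes per millilitre and sequence as planned.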